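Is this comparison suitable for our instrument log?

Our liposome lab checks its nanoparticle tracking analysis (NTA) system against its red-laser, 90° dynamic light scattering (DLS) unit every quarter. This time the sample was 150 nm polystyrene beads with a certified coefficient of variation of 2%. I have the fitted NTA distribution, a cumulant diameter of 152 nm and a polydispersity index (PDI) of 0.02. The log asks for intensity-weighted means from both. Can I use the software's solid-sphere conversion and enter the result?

These numbers arise from two views of Brownian motion. NTA follows particles individually and counts them, while DLS analyses fluctuations in their combined scattered light, so brighter particles contribute more. Reweighting is the usual way to put them on one basis, and you can go ahead with it.

It causes trouble with polydisperse vesicles at 90°. There, thin-shell weighting appears to suppress both tails, leaving the relative variance well below PDI and suggesting false uniformity, so you would keep the number distribution. Your beads, however, are certified to have a standard deviation of only 3 nm. They have no broad tails to hide, and their uniformity is independently established.

Take the count Nᵢ and solid-sphere scattering intensity Iᵢ at each diameter dᵢ, using your DLS wavelength and angle and the refractive indices of polystyrene and water. Calculate ΣNᵢIᵢdᵢ/ΣNᵢIᵢ, which should barely differ from the number mean. Enter it beside 152 nm, and check both against the certificate with your normal tolerance.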